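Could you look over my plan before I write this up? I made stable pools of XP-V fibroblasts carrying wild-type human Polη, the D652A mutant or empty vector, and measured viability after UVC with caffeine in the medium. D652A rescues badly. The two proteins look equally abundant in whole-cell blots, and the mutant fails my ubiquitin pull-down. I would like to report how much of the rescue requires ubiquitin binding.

A figure from those three pools could exaggerate the requirement. Point mutants of the ubiquitin-binding zinc finger (UBZ) can accumulate poorly on chromatin and rescue much worse than Polη lacking the entire domain. Neither of your checks would reveal this.

Above all, add residues 1–511 with a C-terminal nuclear localization signal. This also loses the PCNA-binding box PIP2, so its comparator is a full-length PIP2 mutant. Because PCNA binding can mask a UBZ contribution, also compare full-length PIP1/PIP2/PIP3 mutant protein with the truncation mutated in PIP1 and PIP3.

Blot whole-cell, detergent-soluble, nuclease-released chromatin and insoluble fractions for every construct, with and without UV. At matched expression, find the dose leaving 37% survival and calculate rescue lost as (wild type − construct)/(wild type − vector).

If D652A is depleted from chromatin and underperforms the truncation, report the truncation's loss minus the PIP2 mutant's, and expect a partial contribution. Call it approximate, since the truncation also removes RAD18-binding, REV1-binding and regulatory sites. If both designs agree and reach chromatin normally, your interpretation is safer.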